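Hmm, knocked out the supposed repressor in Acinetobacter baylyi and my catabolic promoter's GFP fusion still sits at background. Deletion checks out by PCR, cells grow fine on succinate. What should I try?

Try the knockout without succinate, with and without the pathway's substrate or inducer. Succinate and acetate strongly repress many catabolic promoters in A. baylyi, particularly aromatic ones, which could mask derepression. Pyruvate is a good alternative carbon source. Run the wild type alongside, and read in both exponential and stationary phase.

If the knockout lights up on pyruvate alone, it was catabolite repression. If it still needs inducer, another regulator is probably involved. If only the wild type responds, your repressor is probably an activator, or the deletion is polar, so complement it.

Should everything stay dark, check the native transcript by RT-qPCR. An induced transcript points to the fusion, so try a longer upstream fragment and a stronger ribosome binding site, with constitutive GFP as a detection control.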